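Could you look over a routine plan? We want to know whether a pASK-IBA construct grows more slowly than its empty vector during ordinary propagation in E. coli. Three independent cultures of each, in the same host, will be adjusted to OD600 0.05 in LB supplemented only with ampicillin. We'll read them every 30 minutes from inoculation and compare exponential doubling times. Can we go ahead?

Unequal inocula are the first thing most people would query, but you are matching the starting densities.

Less obviously, you are measuring against something presumed harmless. Whenever a reference suffers the same kind of harm as the test sample, the comparison makes that harm look too small. With these vectors, following growth from inoculation brings a particular case to mind: anhydrotetracycline added that early can slow the empty-vector strain, so that a troublesome insert appears innocent. Tests of induced protein therefore wait until OD600 0.5.

That artifact needs both vector and inducer, and your medium contains no inducer. Both strains bear the ordinary cost of the backbone, which makes empty vector the right reference for what the insert adds. Go ahead, reading from inoculation and fitting the exponential part of each curve as planned.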